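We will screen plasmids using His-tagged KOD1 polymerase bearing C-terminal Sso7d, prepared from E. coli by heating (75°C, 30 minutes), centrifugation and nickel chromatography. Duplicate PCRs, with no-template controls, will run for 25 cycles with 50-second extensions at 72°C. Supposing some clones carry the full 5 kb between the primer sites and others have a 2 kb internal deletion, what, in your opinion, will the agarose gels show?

The notable detail is the 50-second extension, which allows 10 seconds per kilobase for the full insert. That would be short for Taq or Pfu, but KOD1 extends at roughly 100 nucleotides per second or more, and Sso7d helps it stay on the template.

Could the fusion itself impair the enzyme? It would have to disrupt folding or block DNA access enough to lose the longer product. Sso7d is a small, independently folding, thermostable domain, and the C-terminus lies away from the catalytic site. The same arrangement is routine in closely related PCR polymerases. Grossly misfolded protein would also largely precipitate during the 75°C treatment, and abundant plasmid template leaves room for a modest loss of efficiency over 25 cycles. There is little reason to expect the fusion to change the outcome.

I expect a clear 5 kb band from full-length clones and a 3 kb band from deletion clones, easily separated on 0.8–1% agarose. Duplicates should agree, and the no-template controls should show neither band.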